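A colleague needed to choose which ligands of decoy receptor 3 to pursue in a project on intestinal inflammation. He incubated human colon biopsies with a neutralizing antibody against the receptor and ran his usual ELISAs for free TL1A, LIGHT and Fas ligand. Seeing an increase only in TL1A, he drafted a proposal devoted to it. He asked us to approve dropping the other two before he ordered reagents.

Our review is that neither can be dropped yet. His screen reveals only ligands that this antibody sets free, and neutralizing activity does not guarantee release of all three. A large store of LIGHT or Fas ligand could have stayed on the receptor throughout.

Before ordering, he should form each complex on a blocked, receptor-coated plate, starting with 2 ng/ml ligand for two hours at room temperature. Next should come about six hours with that same ligand concentration, alone, with isotype IgG, or with antibody titrated around the biopsy dose. He should wash and detect bound ligand using a biotinylated anti-ligand antibody and streptavidin-HRP. One minus the antibody-to-isotype ratio of unsaturated, background-corrected signals estimates release. He should also verify that the antibody leaves his ELISA standards unaffected and that excess receptor suppresses their signal, although neither check demonstrates release.

A ligand that comes off the plate yet stays flat in biopsies may have a small pool or be cleared quickly. One that resists release must remain a candidate until he uses a validated displacer, measures its complexes, or depletes the receptor.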